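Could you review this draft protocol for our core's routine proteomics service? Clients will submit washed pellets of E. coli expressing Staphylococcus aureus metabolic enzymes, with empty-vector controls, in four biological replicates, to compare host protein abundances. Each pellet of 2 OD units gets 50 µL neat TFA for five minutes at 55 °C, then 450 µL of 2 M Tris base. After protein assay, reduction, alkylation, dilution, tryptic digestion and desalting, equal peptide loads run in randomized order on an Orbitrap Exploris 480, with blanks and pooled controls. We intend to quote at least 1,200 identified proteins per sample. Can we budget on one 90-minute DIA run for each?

The first quantity to check is the protein supply. Two OD units of E. coli contain roughly one to two billion cells, or about 200 to 400 µg of protein. An injection needs around 1 µg, so even heavy losses during desalting leave a large excess. Neat TFA dissolves E. coli readily, and the tough staphylococcal wall is irrelevant because only the enzymes come from that organism. Five minutes at 55 °C is too brief for acid cleavage to make a material dent in identifications.

Next comes neutralization. Fifty microlitres of TFA is about 0.65 mmol, against 0.90 mmol of Tris. That leaves 0.25 mmol of free base and, with a pKa of 8.1, a pH near 7.7, which suits alkylation and trypsin. The resulting 1.3 M salt would hinder digestion, but the protocol already includes dilution and desalting. A typical fivefold dilution leaves protein at around 0.1 mg/mL, which is workable.

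Overexpression could consume part of the measurement's range. If the recombinant enzyme made up as much as half the protein, equal peptide loading would halve the host signal. That is small beside the roughly four orders of magnitude the method spans, and would chiefly remove the faintest proteins. The accompanying uniform offset from the empty-vector controls is handled by ordinary normalization across host proteins. Carryover and drift are covered by the blanks, randomized order and pooled controls.

Finally, E. coli encodes about 4,300 proteins, and a 90-minute DIA run on this class of instrument ordinarily identifies around 2,000 or more. That figure is an approximate expectation, but missing the quote would require losing some 40% of those identifications, far more than a twofold fall in host signal should cost.

The risk of falling below 1,200 proteins is low. The protocol can go ahead as drafted, budgeted at one 90-minute DIA run per sample.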